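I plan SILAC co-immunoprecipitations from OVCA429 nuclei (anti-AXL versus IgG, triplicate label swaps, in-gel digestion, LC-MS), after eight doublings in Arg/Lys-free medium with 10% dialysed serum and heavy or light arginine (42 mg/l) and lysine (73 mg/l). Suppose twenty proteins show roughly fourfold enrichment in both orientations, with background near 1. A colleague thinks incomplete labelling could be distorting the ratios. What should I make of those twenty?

Incomplete labelling would leave light peptides in the heavy sample, but eight doublings dilute the original protein to about 0.4%, even before turnover. Dialysed serum should contribute little unlabelled amino acid.

Even a pessimistic 95% incorporation would change little. A true fourfold enrichment would read about 3.2 with anti-AXL in the heavy channel and 4.3 after the swap, while background heavy-to-light ratios would be about 0.9. Poor labelling always favours light, so it cannot create enrichment that follows the antibody in both orientations. Arginine-to-proline conversion likewise lowers the heavy signal of proline-containing peptides and cannot explain these hits. A run of heavy lysate alone would quantify both effects.

The twenty should therefore be accepted as reproducibly enriched by the AXL antibody and taken forward as candidate partners. Agreement across the swaps and background near 1 argue strongly against meaningful labelling distortion. As with any co-immunoprecipitation, enrichment can reflect indirect association or antibody cross-reactivity, so the natural follow-up for priority candidates is a reciprocal pull-down or a repeat in AXL-depleted cells.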